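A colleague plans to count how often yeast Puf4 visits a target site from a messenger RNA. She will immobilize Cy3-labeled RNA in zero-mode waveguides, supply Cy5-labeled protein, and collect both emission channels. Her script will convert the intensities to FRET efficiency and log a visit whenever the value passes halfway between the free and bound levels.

Her count could include visits that never happened. Acceptor signal that wanders without a donor drop inflates FRET. This occurs with E. coli S15 in waveguides, so she should look for it with Puf4.

In affected traces, she should exclude donor blinks and bleaching, then try one threshold per trace on A(t) × [D(t) − D0]², where A is acceptor, D is donor and D0 is donor without FRET. That score is workable for S15, with no demonstrated accuracy advantage over manual adjustment. Whichever she uses, she should accept only visits bounded by opposing intensity steps.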